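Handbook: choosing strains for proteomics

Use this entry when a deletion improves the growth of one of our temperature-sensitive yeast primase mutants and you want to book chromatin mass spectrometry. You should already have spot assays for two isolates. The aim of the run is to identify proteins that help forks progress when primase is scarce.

1. Before booking, shift wild type, the single mutant and both spotted isolates to restrictive temperature until the single mutant's primase is depleted. Include both isolates because selection can restore an unstable protein in each independently.

2. Immunoblot for primase with a loading control, since growth cannot reveal whether it is still scarce.

3. Hold back isolates with restored primase, because their profiles would not describe a shortage. Backcross before attributing this to suppressors.

4. Submit depleted isolates once rescue follows the deletion and reverses on complementation, because blots cannot exclude bypass mutations.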